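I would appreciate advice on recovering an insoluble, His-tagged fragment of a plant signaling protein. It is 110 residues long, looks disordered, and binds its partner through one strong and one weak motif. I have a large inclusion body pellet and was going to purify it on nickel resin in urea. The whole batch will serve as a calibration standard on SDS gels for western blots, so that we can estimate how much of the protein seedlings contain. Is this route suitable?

Yes, that route suits your purpose. With a two-motif fragment, I would want native purification if you were measuring partner binding or pocket blocking, because unfolding can leave the motifs poorly positioned even after the denaturant is gone. Your batch is a blot standard. Both it and the seedling protein will be unfolded in SDS, so cooperation between the motifs has no bearing on the signal.

Wash the inclusion bodies, solubilize them in fresh buffered 8 M urea, and spin out debris before loading the resin. After elution, check purity and size on a stained gel. Determine the concentration with an assay compatible with your buffer, and freeze single-use aliquots. Dilute away most of the urea before heating samples.

Make sure the antibody's epitope lies within the fragment. Run a dilution series on every blot, ideally mixed into extract lacking the protein, and read unknowns within the linear range. Check transfer too, since a small standard and the full-length protein may be retained differently.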